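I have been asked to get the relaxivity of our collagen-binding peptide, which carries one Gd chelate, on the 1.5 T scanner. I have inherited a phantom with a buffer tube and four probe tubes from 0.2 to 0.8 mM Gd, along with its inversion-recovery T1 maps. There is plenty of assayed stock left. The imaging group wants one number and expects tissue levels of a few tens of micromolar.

My first thought is to fit 1/T1 against concentration, but that assumes constant relaxivity. Even short hydrophilic peptides can apparently self-associate and tumble more slowly, which can roughly double r1 between tens of micromolar and a few millimolar. These four tubes could look linear while overstating the dilute value, whatever instrument reads them.

So I mainly need a wider phantom. I will make eight concentrations from 0.02 to 2.5 mM Gd, solubility permitting, and let them reach bore temperature. For each tube I will calculate r1(c) = [1/T1(c) − 1/T1(buffer)]/c, with T1 in seconds and c in mM Gd. I should replicate the buffer and weakest tubes, since a biased blank creates a false trend proportional to 1/c.

Then I will plot r1 against log concentration with error bars. This peptide may not associate, and if the plot is flat, the group gets its single slope. If it rises, I will send the curve and recommend the dilute plateau. Failing a plateau, my lowest reliable value is a probable upper bound, quoted with its concentration.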